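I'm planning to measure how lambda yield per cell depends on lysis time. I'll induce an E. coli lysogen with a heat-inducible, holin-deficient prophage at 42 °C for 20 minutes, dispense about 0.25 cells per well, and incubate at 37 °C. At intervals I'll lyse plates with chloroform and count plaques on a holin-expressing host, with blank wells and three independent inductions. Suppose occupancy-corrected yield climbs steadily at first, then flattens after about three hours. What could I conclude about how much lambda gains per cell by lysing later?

I picture one cell going through this. At 42 °C its repressor fails, and the prophage excises and begins replicating. After twenty minutes it is committed, so returning to 37 °C should not restore lysogeny. It then sits alone in ample medium, assembling virions and accumulating endolysin, until chloroform opens its membrane.

My first concern is whether a cell without holin represents one that would lyse naturally. To mislead me, the mutation would have to change the rate of virion production appreciably. But holin normally accumulates with little effect on the cell's energy supply until it abruptly triggers, and it has no role in head or tail assembly. With an ordinary S-defective allele that leaves the other late genes intact, the cell should behave much like one whose holin has not yet fired. That is the state I want to measure, so I expect little distortion.

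My second concern is whether the flattening reflects the wait or the recovery. One nondividing cell cannot exhaust a well's nutrients, and any phages that leak out early remain in the well to be counted. Lambda is stable over these hours and tolerates chloroform. Recovery would have to fall steadily enough to cancel continued production, which seems much less likely than the cell's own machinery running down after hours of phage synthesis.

I would conclude that delaying lysis buys a roughly constant number of additional infectious phages per minute during the rise, given by the slope, and almost nothing after about three hours. The plateau estimates the cell's capacity under these induction and growth conditions, without identifying the limiting resource. Individual cells may stop at different times, since this is a mean. It does not make three hours the best lysis time, because waiting also postpones new infections, a cost that depends on host availability.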